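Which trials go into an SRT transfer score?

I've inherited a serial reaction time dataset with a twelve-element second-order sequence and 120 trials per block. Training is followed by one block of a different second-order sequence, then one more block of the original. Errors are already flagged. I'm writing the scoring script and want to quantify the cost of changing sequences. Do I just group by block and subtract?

Group by cycle first, and plot median correct RT. Predictions start moving towards the new sequence within two or three cycles, and need a similar stretch to move back. Grouping by block mixes adapted trials into transfer and readjustment trials into baseline, probably reducing your effect twice over.

For each participant, define "early" as the median of correct trials 3–26, since the first two cannot be predicted, and "late" as that of trials 97–120. With "training" meaning the last training block, compute:

- Initial cost = early transfer − late training.
- Adaptation = (early transfer − late transfer) − (early training − late training).

Use early training as the cost baseline if blocks show warm-up or rest effects. Give recovery its own column, and exclude return trials 1–36 from any drift correction.

Output the whole-block cost as well. Given comparable baselines, initial cost minus whole-block cost estimates what pooling hides in your data. That check matters because these cutoffs come from a little eye-tracking evidence and haven't been validated for RT. If transfer shows no trend, the pooled score is more precise.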